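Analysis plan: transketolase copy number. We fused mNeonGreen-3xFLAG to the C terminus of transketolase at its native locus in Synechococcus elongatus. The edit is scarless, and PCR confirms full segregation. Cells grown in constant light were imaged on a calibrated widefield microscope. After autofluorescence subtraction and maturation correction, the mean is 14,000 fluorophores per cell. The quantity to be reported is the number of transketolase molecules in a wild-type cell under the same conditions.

We will double the count and report about 28,000 copies per cell as a provisional estimate. The formula is wild-type copies = tagged copies / r, where r is the tagged-to-wild-type abundance ratio, set to 0.5 until measured.

Reporting 14,000 would probably understate abundance. In this organism, this tag tends to cut a protein's level roughly in half, even for core enzymes with intact regulatory sequences. Calibration and maturation corrections cannot recover molecules that are absent from the cell.

The default rests on little evidence, and transketolase might lose more or nothing at all. Before giving a final figure, we will grow four cultures each of the tagged and wild-type strains side by side and measure r by whole-cell mass spectrometry of shared native peptides. Intensities will be normalized to the bulk proteome, because binding partners can decline along with a tagged protein.

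We will also blot for free fluorophore and compare our estimate, as a ratio, with any absolute measurements from similarly grown untagged cells. Mislocalization or altered cell shape will rule out the default.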